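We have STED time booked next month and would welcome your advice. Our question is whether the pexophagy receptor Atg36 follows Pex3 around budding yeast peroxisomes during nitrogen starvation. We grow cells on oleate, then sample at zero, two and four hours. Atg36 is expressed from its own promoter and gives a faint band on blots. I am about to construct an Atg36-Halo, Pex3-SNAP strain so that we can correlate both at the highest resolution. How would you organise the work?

Change the constructs before you start. Even with Halo, scarce Atg36 will probably appear in STED as scattered dots governed by chance detection. Its correlation will be pulled towards zero by an amount that changes with abundance.

1. Build Pex3-Halo with Atg36-GFP. Halo labels more densely than SNAP and belongs on the protein defining your outline.
2. Record GFP confocally, then image Pex3 by STED with silicon rhodamine. Verify registration.
3. Pilot the faintest time point, because the preference for GFP comes from observed signal quality, not a measured bias. Use a separate Atg36-Halo strain to confirm location.
4. Trace Pex3, sample both channels along the trace, and report Pearson's r with Atg36 intensity and circularly shifted controls.
5. Match oleate growth time and organelle size, and compare receptor intensity at contacts and on exposed membrane.

Measure diameters during the pilot, since budding yeast peroxisomes can be small. This design resolves co-distribution to roughly 250 nm, and a near-zero r from smaller or dim organelles would not show independence.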